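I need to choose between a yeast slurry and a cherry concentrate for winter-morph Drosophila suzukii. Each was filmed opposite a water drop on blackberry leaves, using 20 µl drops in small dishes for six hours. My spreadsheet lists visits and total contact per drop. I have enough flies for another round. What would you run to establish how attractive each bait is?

Visits to a bait include visits that flies would pay to a moist lump with no food value. Plain agar can receive several times the visits that water does, and sometimes about as many as bait, so your present comparisons may overstate what the ingredients contribute.

Spend the next round on four pairings: yeast with agar, cherry with agar, agar with water, and yeast with cherry. The third measures how strongly your flies respond to the blank, which is worth checking because the evidence rests on one laboratory strain.

Dissolve agar in water alone, starting at 1–2%, and confirm without flies that 20 µl drops stay raised for six hours. Randomise leaflets, provide separate drinking water, and continue scoring spots after they dry.

For each pairing, test visits within dishes and model contact time separately, then repeat for the time before drying. Give bait-to-agar ratios with confidence intervals, using only the agar from those same dishes. A bait that beats water but not agar has yet to show attraction beyond a food-free gel.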